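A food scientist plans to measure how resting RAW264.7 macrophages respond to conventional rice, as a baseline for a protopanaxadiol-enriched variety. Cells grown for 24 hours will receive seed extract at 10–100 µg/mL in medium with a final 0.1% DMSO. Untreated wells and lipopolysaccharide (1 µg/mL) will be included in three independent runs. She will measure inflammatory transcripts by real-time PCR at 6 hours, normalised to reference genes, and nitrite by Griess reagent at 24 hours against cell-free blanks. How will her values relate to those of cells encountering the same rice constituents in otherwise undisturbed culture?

I'm asking what these cells receive besides rice. DMSO can dampen inflammatory signalling, but substantial effects generally need concentrations several times higher than 0.1%, and resting cells have little activity to suppress. A vehicle well would confirm that cheaply, though I wouldn't expect it to differ meaningfully from untreated wells.

Dosing also brings fresh medium and a brief temperature change. These can nudge early response genes, but that should largely subside by six hours and is unlikely to induce enough nitric oxide synthase to register as nitrite. Untreated wells handled alike share the disturbance.

I also wonder about endotoxin, since these cells respond to very small amounts. Anything carried on the grain would accompany the same extract into undisturbed culture too, so it would affect which constituent gets the credit rather than this comparison. I'd investigate it if the extract proved clearly stimulatory.

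I expect her values to be a fair approximation of those in otherwise undisturbed culture, with no important shift in either direction. Most likely, transcripts will be at or modestly above untreated levels and nitrite near the detection limit, both well below the lipopolysaccharide response. That is a suitable baseline for the enriched variety prepared the same way.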